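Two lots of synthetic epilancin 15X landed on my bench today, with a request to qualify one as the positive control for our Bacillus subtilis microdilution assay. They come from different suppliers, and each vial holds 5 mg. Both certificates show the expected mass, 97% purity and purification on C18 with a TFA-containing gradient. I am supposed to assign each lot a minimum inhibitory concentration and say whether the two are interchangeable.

Neither certificate tells me how much trifluoroacetate came along with the peptide. It survives lyophilization as a counterion and can mask much of an epilancin's potency without being abundant enough to act on Bacillus. Reconstituting directly could therefore lock an inflated value into our records, or make one supplier look worse merely because of the salt.

Both lots need the same conversion to chloride. Each gets 15 mL of 2 mM HCl, a liquid nitrogen freeze and a night on the lyophilizer, for a minimum of three rounds. That will take most of a working week. Sterile water goes in only after the last drying, and I must assay the peptide content then, since the labeled weights will be obsolete.

For the file, I want fluorine NMR to document removal and a mass spectrum to show that the peptide survived. Then I can compare replicate doubling dilutions, accepting one step of disagreement. I have no figure for the salt effect in this organism, but a retained sample of original powder, tested at matching molarity, would reveal it.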